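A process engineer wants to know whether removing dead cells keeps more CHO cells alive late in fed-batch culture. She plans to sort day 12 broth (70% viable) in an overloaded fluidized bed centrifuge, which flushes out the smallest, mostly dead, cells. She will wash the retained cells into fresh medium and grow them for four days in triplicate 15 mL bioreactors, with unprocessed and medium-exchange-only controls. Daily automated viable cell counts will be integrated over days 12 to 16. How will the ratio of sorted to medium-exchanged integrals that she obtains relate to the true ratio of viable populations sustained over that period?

The obvious reading is that the ratio of integrated counts estimates the true ratio of viable populations, since both arms receive fresh medium and are counted in the same way.

It could fail if the counter made different errors in the two arms. The medium-exchanged cultures contain more dead cells, some of which might be scored as live. At 70% viability, however, misreading even one dead cell in twenty would inflate the viable count by only about 2%, and the sorted arm would share part of that error. Any common proportional bias cancels, and daily sampling is adequate for a decline that unfolds over days.

Sorting will also flush out some small live cells, but that is a real change in the population, which the day 12 count records. Matching starting viable densities lets her attribute a later difference to better maintenance of the culture.

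The straightforward reading holds. Her ratio should closely track the true one, within counting and replicate scatter of roughly 5 to 10%.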